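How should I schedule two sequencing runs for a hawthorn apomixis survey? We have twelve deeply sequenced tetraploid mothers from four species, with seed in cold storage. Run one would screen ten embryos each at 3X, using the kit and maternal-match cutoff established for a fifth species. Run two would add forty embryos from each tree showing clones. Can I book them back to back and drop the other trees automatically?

**Best answer:** Your schedule lets a pass mark from other material eliminate candidates before anything else examines them. Real positives that lack the expected property then vanish together. Something similar happens when engineered cells are screened for extra CRY1, a clock protein: working clones can contain less than the parental cells, possibly through feedback, and get thrown away.

Your expected property is a close match to the mother. A tree whose clones match poorly would look wholly outcrossed and never reach run two, making apomixis seem more narrowly distributed than it is.

In apple, some genotypes disagree with their own DNA enough to cause this, even with the same ploidy, depth and kit as well-behaved relatives. The reason is unknown, and in hawthorn it is only a suspicion, but run one can test it. Add one to three independent 3X libraries of each mother's DNA, meaning 12 to 36 extra libraries. Leave time between runs to plot their scores by tree. Keep the existing cutoff where they support it, recalibrate any low group against its own replicates, and only then choose the trees for run two.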